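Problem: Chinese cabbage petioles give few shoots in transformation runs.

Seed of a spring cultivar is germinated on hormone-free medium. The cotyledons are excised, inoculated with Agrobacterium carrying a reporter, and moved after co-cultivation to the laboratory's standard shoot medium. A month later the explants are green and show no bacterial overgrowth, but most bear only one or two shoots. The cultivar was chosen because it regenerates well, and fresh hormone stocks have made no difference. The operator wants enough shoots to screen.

Likely cause: Infection itself suppresses regeneration, often by about half, even in a responsive cultivar. It can also raise the amount of NAA that the tissue needs.

Remedy: Start again from seed and treat the donor seedlings with tenoxicam, which dampens plant immunity. This can yield around 40% more shoots. Supplementing the co-cultivation or shoot medium does not help, so do not try to rescue existing plates with it.

1. Sow sterilised seed on germination medium with 50 µM tenoxicam, and sow a control batch with solvent alone. Keep all subsequent media free of the drug.
2. Cut off the cotyledons and dip the petioles for about two seconds in Agrobacterium at an OD600 of 0.2. Leave some uninfected to show what infection costs.
3. Co-cultivate in the dark for three days at 23 °C.
4. Move the explants to shoot medium containing cytokinin, NAA, silver nitrate and an antibiotic against Agrobacterium. On the first run, spread inoculated explants across the standard NAA level and several higher ones at fixed cytokinin, then adopt the best.
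5. Keep about ten explants per plate at 25 °C with 14 hours of light.
6. If the reporter is RUBY or eYGFPuv, leave out kanamycin and hygromycin, which depress regeneration further. Look for red colour or for fluorescence under 365 nm light, respectively.
7. Count at 25–30 days, then root and genotype the positives. Record each shoot's parent explant, since neighbouring shoots may share an event.

Confirming the fix: Aim for three replicates of 50 explants per treatment. Divide total shoots by explants for regeneration efficiency, and positive shoots by explants for transformation efficiency. This check matters because the timing advice rests on little evidence at a single dose, and the expected gain refers to total shoots. The dip and culture conditions are workable settings that may not be optimal.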